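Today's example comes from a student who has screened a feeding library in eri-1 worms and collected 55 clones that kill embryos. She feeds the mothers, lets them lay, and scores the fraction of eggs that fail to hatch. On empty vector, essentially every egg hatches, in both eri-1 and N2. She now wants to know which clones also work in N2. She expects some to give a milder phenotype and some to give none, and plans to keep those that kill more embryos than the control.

Before we approve her plan, recall when moving out of an enhanced strain needs extra thought. Such a strain can silence genes more deeply and in more tissues. With a readout that can rise or fall, such as dye uptake, a few hits may therefore point the opposite way in wild type.

Now look at her controls. Essentially every egg hatches, so lethality starts at its floor. No clone can push it appreciably lower, and a hit that fails to transfer will simply look like a lost phenotype. Her expectation is sound, and we can use the ordinary procedure.

First, she feeds stage-matched mothers of both strains at the same temperature, using the same bacterial cultures. The eri-1 plates show whether each original hit repeats.

Second, she includes empty vector to measure background death, along with a clone known to kill N2 embryos to show that the feeding worked.

Third, she allows a fixed laying period, removes the mothers and counts the eggs. About a day later at 20 °C, when healthy embryos have hatched, she counts those that remain.

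Fourth, she divides unhatched eggs by eggs laid for each plate. She repeats this on separate days and treats plates as the replicates, because eggs on one plate share their conditions.

Fifth, she tests whether each clone exceeds its own strain's control, allowing for the number of clones tested. A one-sided test chosen in advance is reasonable here.

Finally, she reports each phenotype as retained, weakened or undetected in N2, and sequences the inserts of the clones she keeps. An undetected phenotype does not show that the gene is dispensable, since N2 may retain enough product to survive. The clones that reproducibly kill N2 embryos go forward, just as she proposed.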